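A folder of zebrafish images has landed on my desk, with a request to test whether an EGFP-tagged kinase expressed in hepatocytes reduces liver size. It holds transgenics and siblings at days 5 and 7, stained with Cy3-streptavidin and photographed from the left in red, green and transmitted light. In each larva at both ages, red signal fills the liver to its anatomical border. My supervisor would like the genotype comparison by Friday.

My first question is whether the stain marks the same thing in both genotypes. Streptavidin relies on biotin within hepatocytes, and a transgene that disturbs those cells can erase the signal while leaving the organ in place. That happens by day 7 with UHRF1 overexpression. In such a line I would trace carriers by EGFP, after confirming that it matched Cy3 at an earlier age.

Here, though, the red signal reaches the liver's edge in every fish, including the older transgenics. There is no unstained liver to miss at either age I am comparing, so I will use Cy3 for everyone.

I will code the filenames to hide genotype, set the scale, and draw around each left lobe in the red channel, keeping gut and yolk outside the line. Then I will compare transgenics with siblings within each age, accounting for clutch. On Friday I will hand over the individual projected left-lobe areas and the differences with confidence intervals, noting that all outlines came from streptavidin.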